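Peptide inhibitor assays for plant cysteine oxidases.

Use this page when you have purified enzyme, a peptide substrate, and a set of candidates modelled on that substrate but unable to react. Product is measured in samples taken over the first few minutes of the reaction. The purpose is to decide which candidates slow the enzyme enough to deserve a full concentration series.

1. Prepare enzyme with Fe(II) and ascorbate, and substrate with TCEP, each at double strength, so that equal volumes start the reaction.
2. Put the candidate in with the substrate. This matters most, because PCO4 left alone with a mimic can become several times faster, disguising inhibition as activation. Vehicle controls cannot correct an effect that the mimic causes.
3. In separate wells, put it in with the enzyme, to reveal priming or slow inhibition.
4. Give both arrangements vehicle and unrelated-peptide controls, and include freshly diluted enzyme. These expose nonspecific effects and protection against activity loss.
5. Wait six minutes at 25 °C, combine, and quench timed samples in formic acid. Fit each linear range individually, since fast wells exhaust substrate early.
6. Compute R = candidate rate / matching vehicle rate. Select inhibitors from step 2 where R is below one beyond control scatter, and keep that order for dose-response.

This behaviour is documented only for Arabidopsis PCO4 with mimics of one substrate, so compare both orders on a few candidates for other enzymes.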